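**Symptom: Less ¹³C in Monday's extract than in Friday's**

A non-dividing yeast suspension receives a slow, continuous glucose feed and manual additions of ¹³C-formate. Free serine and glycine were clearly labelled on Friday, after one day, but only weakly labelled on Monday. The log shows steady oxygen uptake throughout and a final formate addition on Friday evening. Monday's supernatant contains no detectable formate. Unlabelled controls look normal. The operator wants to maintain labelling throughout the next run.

**Likely cause:** The tracer ran out. Free amino acids kept turning over, and unlabelled carbon replaced the ¹³C.

**What to rule out:** Resting yeast that depend entirely on formate for energy can lose label even with regular refeeding. Their formate consumption slows, probably through starvation, and carbon from existing biomass dilutes the pools. The remedy in that case is to harvest after roughly a day. This suspension, however, had glucose throughout and kept respiring, so an energy shortage does not explain the loss and gives no reason to shorten the run.

**Action:**

1. Estimate formate demand from the fall in concentration between two readings, divided by the time between them.
2. Schedule additions, or fit a pump, to meet that demand through nights and weekends.
3. Hold the glucose feed constant, since changing it can alter isotope dilution.
4. Confirm that formate remains in the supernatant before each addition, and harvest on the intended day.

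**Verification:** Compare early and final extracts against their unlabelled controls to confirm that an uninterrupted supply maintains enrichment.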